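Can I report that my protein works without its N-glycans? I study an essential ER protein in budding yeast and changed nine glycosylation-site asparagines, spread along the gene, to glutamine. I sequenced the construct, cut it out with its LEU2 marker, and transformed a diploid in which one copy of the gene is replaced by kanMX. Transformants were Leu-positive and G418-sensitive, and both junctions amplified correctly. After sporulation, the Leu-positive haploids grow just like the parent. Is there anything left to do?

Sequence the entire gene from the genomic DNA of those haploids, using isolates from several independent transformants. Your construct sequence verifies the input, and your markers and PCR verify the location. However, the diploid also had a wild-type copy, which can erase substitutions through recombination or repair. If the complete mutant is dead, the healthy haploids you recover will be those that lost critical changes or were otherwise rescued. How often sites are lost is not well established, so check your own isolates.

Read all nine positions, especially those near the fragment ends or far from LEU2. Mixed peaks suggest an extra wild-type copy. Then continue as follows.

1. Check that tetrads give four viable spores with LEU2 segregating 2:2. If marked spores die, sequence the integrated allele in their parent diploid, because it may be your complete mutant.
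2. Name each strain for the changes it really has. A restored asparagine is untested, and its return does not prove that it matters.
3. If sites keep reverting, put the full allele with its native promoter on a centromeric plasmid, which needs no integration. Transform the deletion diploid, sporulate, and recover haploids with both kanMX and the plasmid. Sequence the allele again. Use the wild-type gene on the same vector as your control, since copy number varies.
4. Confirm that glycosylation fell. On an immunoblot, divide the shifted signal by the protein's total signal and normalize to wild type on the same gel, using at least three independent samples. Mobility is only a proxy, so include a deglycosylated sample for reference.
5. Look for quieter defects in localization, in pathway kinetics, and in backgrounds lacking a parallel pathway.

If a verified strain still grows normally, you can report that glycosylation at the confirmed sites is unnecessary under your conditions. Unmapped sites may still matter.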